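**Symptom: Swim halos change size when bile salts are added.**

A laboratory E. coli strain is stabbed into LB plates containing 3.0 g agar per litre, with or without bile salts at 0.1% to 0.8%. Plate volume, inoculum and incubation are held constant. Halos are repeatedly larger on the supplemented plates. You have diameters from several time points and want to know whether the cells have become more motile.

**Possible cause:** Bile salts can soften this agar even at the bottom of that range. Lower resistance could produce the entire increase or mask slower swimming. Careful stabbing, growth measurements and non-motile controls do not exclude it. The evidence is qualitative and covers one bile preparation, so check yours. There is no correction factor, and these precautions have not been validated as a protocol.

**Action:**

1. Pour uninoculated bile gels at 3.0, 3.5, 4.0 and 4.5 g agar per litre, plus the bile-free control at 3.0 g. Bring them to assay temperature and measure how far identical small beads sink in a fixed time. If bile leaves firmness unchanged, no agar adjustment is needed.
2. Select the bile recipe nearest the control in firmness. Never select by halo diameter, because that cancels the effect you are seeking.
3. Repeat the assay with this pair and with neighbouring agar concentrations in both media, recording firmness for each. Equally firm gels can have different pores.
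4. Separately, grow cells to mid-log phase with and without bile. Wash gently, inoculate identical bile-free plates immediately, and measure early. Both groups now face the same gel, but a response may disappear after washing. Finding no difference does not rule out an effect while bile is present.
5. Film cells grown and maintained in broth with or without bile. Compare the motile fraction and speed, calculated as path length divided by time. Give this step the greatest weight, since exposure continues and no gel is involved.
6. Plot halo expansion rate against firmness for each medium.

**Interpretation:** If both media fall on one curve, softening may be sufficient to explain the halos. A gap at comparable firmness points towards a biological effect, particularly with similar growth rates and supporting microscopy. If you cannot go beyond the original plates, report altered spreading and say that its cause remains unknown.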